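A label that survives relocation tells me about its journey as well as its source. That is what I take from today's reading on roots.

An mCherry reporter aimed at the endoplasmic reticulum ought to stay in the cell that makes it. Some remains free, possibly through incomplete targeting, and enters neighbours, imitating weak promoter activity. The giveaway is its distribution: producers show a network, whereas recipients glow throughout nucleus and cytoplasm.

Brightness alone hides a distinction that a closer view reveals. Now for the job in hand.

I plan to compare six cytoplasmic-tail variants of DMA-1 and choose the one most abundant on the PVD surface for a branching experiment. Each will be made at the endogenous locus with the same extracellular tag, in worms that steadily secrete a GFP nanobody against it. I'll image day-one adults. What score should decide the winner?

My label also has time to relocate and be counted under the wrong heading. Endosomes correspond to the root's recipient cells, lit by fluorescence that arrived from elsewhere. Unlike free mCherry, though, the nanobody travels with its proper target, so a bulkier fluorophore is no answer. A tail that prevents uptake might leave plenty of receptor outside yet rank last, and I'd discard the variant I want.

Continuous labelling reports past surface exposure. For DMA-1, much of the signal is probably internal, and impairing endocytosis through AP-2 loss dims the cell. Before scoring, I'll compare summed punctate and diffuse green, starting with wild type, and check puncta against RAB-7 for late endosomes. Variants with less total green and fewer puncta per micron will stay in as possible uptake mutants. I'll rank on membrane signal and confirm the leaders with a surface-selective pHluorin tag.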